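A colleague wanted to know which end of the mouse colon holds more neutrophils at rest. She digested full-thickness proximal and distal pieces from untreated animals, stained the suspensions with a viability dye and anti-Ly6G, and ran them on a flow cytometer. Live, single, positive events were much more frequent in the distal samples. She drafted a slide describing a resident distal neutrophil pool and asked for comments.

Gating on Ly6G is routine, but in these digests it also captures epithelium. Healthy distal colonocytes make abundant Ly6G RNA and protein, while proximal ones make little or none, so they alone could explain her gradient. An isotype control would miss this because the binding is specific.

She should repeat the run, remove EpCAM-positive events first, and require an independent neutrophil marker, such as intracellular neutrophil elastase, among CD45-positive cells. Very few should remain in either segment. Plotting Ly6G against EpCAM will show how much epithelium her original gate admitted.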